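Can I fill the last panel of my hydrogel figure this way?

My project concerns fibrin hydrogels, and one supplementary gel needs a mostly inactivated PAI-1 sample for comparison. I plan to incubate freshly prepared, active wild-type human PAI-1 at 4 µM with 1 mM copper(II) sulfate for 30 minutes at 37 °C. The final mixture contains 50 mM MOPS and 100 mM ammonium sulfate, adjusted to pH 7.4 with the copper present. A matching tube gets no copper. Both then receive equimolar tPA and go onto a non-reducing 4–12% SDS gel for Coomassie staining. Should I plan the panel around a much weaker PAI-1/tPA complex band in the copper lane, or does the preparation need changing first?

The gel reports whether PAI-1 can still trap tPA. Active PAI-1 forms a covalent complex that survives SDS and runs near 110 kDa, whereas latent PAI-1 stays near 43 kDa. Your comparison therefore needs copper to inactivate most of the protein while the matching tube stays largely active.

Start with the control. Wild-type PAI-1 becomes latent by itself, with a half-life of roughly one to two hours at 37 °C. After 30 minutes, about 70 to 85% of its starting activity should remain, enough for a clear band from a 4 µM sample. Copper(II) greatly speeds this conversion, so half an hour should be sufficient. Vitronectin would change the response, but your mixture contains none.

Next, ask whether the copper will actually be available. MOPS binds it only weakly. Ammonium sulfate deserves a closer look, because ammonia binds copper, but at pH 7.4 only a few millimolar is present as free ammonia. The resulting complexes exchange readily and help keep copper in solution, so they should still supply the protein. With a 250-fold excess of copper over PAI-1, there is also room for some loss. Copper salts can acidify a mixture, which would stabilise PAI-1, but you have dealt with that by adjusting the pH with copper present.

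Finally, consider whether the gel could mislead you. Mature human PAI-1 has no cysteines, so copper cannot link it through disulfides on a non-reducing gel. Copper carried into the tPA step might slow the protease, but active PAI-1 captures tPA so quickly at micromolar concentrations that partial slowing should hardly alter the final band.

Yes, keep the preparation as written and plan the panel around a much weaker PAI-1/tPA complex band in the copper lane, with more free tPA and uncomplexed PAI-1. I am fairly confident of that outcome, and a faint remaining complex band would still fit your description of mostly inactivated.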